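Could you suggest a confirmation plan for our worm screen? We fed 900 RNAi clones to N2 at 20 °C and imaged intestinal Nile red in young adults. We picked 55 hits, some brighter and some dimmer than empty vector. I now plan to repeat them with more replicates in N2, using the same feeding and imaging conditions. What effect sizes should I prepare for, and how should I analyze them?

Expect real hits to keep their direction and become somewhat smaller, and run an ordinary confirmation.

I would plan for a separate group of strong reversals if the hits came from an RNAi-enhanced strain, such as eri-1, and were moving into wild type. That move changes how deeply genes are silenced and which tissues respond. Your screen and retest both use N2 under the same conditions, so neither difference applies.

1. Verify the clone identities, and grow fresh cultures for at least three independent experiments.
2. Choose sample sizes for effects smaller than those in the screen, since selecting extremes favors measurements that chance has inflated.
3. Include empty vector and a known dimming control, such as pgp-2, in each batch, and keep the stages matched.
4. Calculate log2(knockdown / same-batch empty vector), with confidence intervals based on the independent experiments.
5. Confirm clones that reproduce their original effect after correction for multiple testing.

Weak estimates that drift just across zero can be read as sampling variation. You have no need to schedule dilution series or tissue comparisons for this confirmation.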